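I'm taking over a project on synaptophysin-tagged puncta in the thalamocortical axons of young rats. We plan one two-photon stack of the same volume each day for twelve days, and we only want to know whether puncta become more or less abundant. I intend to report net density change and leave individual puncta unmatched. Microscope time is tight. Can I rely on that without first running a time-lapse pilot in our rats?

Yes, I can, because a count doesn't require me to recognize any punctum the next day. In some developing axons, puncta move, split or merge within minutes, and matching by position can turn one relocation into a loss plus a gain. A pilot would tell me whether matching is safe in these rats, but I won't be matching. A punctum that shifts within my volume still counts once.

I'll count the same volume with fixed settings, starting with apparent diameters of 0.5–5 µm. Sessions with bone regrowth or changed mean punctum intensity must go, since a change in visibility could pass for a change in number. For each remaining session I'll calculate D = count/volume, average in three-day bins, and express the change between bins as 100 × (D₂ − D₁)/D₁. Fields in one animal may take different courses, so each gets its own plot before pooling.

Equal formation and elimination would give a flat curve, which is the right answer to a question about abundance. I'll book the daily sessions and report net change in punctum density.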